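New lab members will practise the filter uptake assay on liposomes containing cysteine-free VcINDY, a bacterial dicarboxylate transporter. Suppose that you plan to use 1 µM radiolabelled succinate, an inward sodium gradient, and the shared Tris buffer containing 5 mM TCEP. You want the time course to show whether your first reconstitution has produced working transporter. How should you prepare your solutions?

1. Make your own buffers without TCEP, from purification onward. At 5 mM, this reductant abolishes succinate uptake by cysteine-free VcINDY in liposomes, so the shared buffer would make a successful reconstitution look like a failure.
2. If you need a reductant, use 0.5 mM TCEP or 0.5 to 5 mM β-mercaptoethanol. Each keeps this construct's uptake fully intact.
3. Give every tube the same reductant concentration, because either one can increase uptake at these doses.
4. Run the time course in the new buffers, and judge your reconstitution by uptake above that of protein-free liposomes.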